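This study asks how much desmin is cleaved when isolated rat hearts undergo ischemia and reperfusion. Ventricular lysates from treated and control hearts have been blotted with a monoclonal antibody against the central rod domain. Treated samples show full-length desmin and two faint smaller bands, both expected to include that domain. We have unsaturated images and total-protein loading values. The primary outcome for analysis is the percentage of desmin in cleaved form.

Calibrate the antibody against a protein stain before calculating this outcome. Fragments can blot far more weakly or strongly than their parent despite retaining the epitope, and loading normalization cannot correct that. Evidence for this is limited, so we will test desmin itself.

We will run calpain-digested purified desmin for Coomassie staining and blotting, within both linear ranges. Each form's response is r = blot intensity/(stain intensity/sequence-calculated mass). After confirming these factors with digest spiked into denatured lysate, we will divide each heart band by its r and calculate percentages from the corrected values.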